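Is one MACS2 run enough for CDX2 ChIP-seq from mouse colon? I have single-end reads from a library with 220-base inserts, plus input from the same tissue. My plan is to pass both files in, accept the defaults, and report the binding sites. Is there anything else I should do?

Run it both with and without the input, using `--nomodel --extsize 220 -g mm -q 0.05` and removing blacklisted regions. A sparse input can understate local background, yielding severalfold more peaks. Examine the calls that appear only with input, comparing summits with flanking ChIP coverage and motif frequency with matched random regions. If they are mostly flat and motif-poor, use the no-control list, minus obvious input pileups. Keep the input if it adds convincing sites or mainly removes artifacts. Evidence here is limited, so let that inspection decide.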